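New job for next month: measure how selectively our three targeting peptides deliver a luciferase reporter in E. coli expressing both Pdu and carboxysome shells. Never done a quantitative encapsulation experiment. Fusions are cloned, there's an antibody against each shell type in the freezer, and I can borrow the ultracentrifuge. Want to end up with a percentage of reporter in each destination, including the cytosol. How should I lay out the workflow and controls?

I'd separate free from particulate reporter by centrifugation, then split the particles by immunocapture. First establish that you have two distinct destinations, because Pdu and carboxysome shell proteins can form hybrids.

1. Test both antibodies on strains expressing each shell alone, checking for cross-reaction and capture of intact particles.
2. Capture each shell from the dual strain and blot for the other. Compare with a mixture of the single-shell lysates. Extra co-capture from the dual strain suggests hybrids or clumps, which two-size immunogold labelling can help distinguish.
3. Run each peptide and an untargeted reporter with both shells, each alone and neither. That makes 16 strains, so pilot one peptide before doing three biological replicates. Keep reporter expression low to limit saturation and aggregation.
4. Gently lyse about 50 mL of culture, clear at 5,000 × g for 10 minutes, then spin at 100,000 × g for an hour at 4 °C. Keep the input, debris and supernatant, which is your cytosolic estimate. Check that both shell types reach the pellet. Follow a known cargo for each, if available, to gauge leakage.
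5. Resuspend the particles and capture with each antibody in turn, repeating until depleted. Reverse the order on a second aliquot and include nonspecific IgG beads.
6. Confirm encapsulation by protease protection, using a dose that digests reporter from disrupted shells. Include the no-shell pellet, since targeting peptides can cause aggregates that sediment and resist digestion.
7. Quantify reporter by denaturing blot against a standard curve. Shells can restrict substrate access, so rely on luminescence only after validating shell disruption and spike recovery.

Correct for fraction volumes and report percentages of input as soluble, Pdu, carboxysome, mixed and insoluble or unassigned, with the protected share for each particle class. Aim for 80 to 120% recovery.

If hybrids dominate, try staggered induction, or compare loading per amount of shell in the single-shell strains.

If the antibodies won't separate the particles, split the culture before lysis and run both standard purifications unchanged: detergent lysis and a 20,000 × g spin for Pdu, and sonication, pelleting and a 10 to 50% sucrose gradient for carboxysomes. Despite the similar sizes of Pdu compartments and alpha-carboxysomes, either prep can miss the other population, making a peptide look falsely selective. Measure reporter, both shells and any native cargo in both preps. Your shells may behave differently in E. coli, so put the single-shell strains through both to check recovery and carry-over.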